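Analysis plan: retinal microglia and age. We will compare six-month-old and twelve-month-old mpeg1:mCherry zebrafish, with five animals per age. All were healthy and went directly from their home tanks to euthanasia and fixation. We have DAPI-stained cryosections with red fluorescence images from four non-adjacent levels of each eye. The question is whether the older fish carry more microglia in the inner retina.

These images arise when leukocytes express mCherry from the mpeg1 promoter, so counts depend on that expression. In the first days after a destructive retinal lesion, many apparent macrophages lack the signal, and one must count L-plastin-positive cells and check them with Mpx and H&E. Our fish were never injured, and in healthy retina the reporter labels essentially every leukocyte. We will therefore count nuclei surrounded by mCherry as usual, express them per 100 µm of retinal length, average the sections within each fish, and compare the two ages.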